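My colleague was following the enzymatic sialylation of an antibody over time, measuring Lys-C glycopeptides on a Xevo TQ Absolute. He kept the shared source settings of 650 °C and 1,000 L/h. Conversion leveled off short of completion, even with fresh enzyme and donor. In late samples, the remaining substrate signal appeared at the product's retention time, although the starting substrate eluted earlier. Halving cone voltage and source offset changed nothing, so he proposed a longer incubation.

The leftover "substrate" elutes with the product. Real substrate would keep its own retention time, so this signal probably comes from product losing sialic acid after the column. A longer incubation would not remove it.

Halving the two voltages did not clear the source of blame. With StepWave-type instruments, glycopeptide fragmentation can instead follow desolvation heat and gas flow, with a smaller contribution from capillary voltage.

He should take a late sample and, within the product's elution window, divide the area of the form lacking one sialic acid by the sum of that area and the product area. He should then record this fraction and the product signal across a factorial of temperature, gas and capillary voltage, repeating the center to estimate noise. A reasonable center at 0.15 mL/min is 400 °C, 400 L/h and 3 kV, although faster flows may need more gas. Modeling both responses will show where loss is smallest and signal still sufficient, and he should rerun the time course there.

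This pattern is documented only for a related model, so he should also confirm that the fraction ignores cone and offset at the new settings.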